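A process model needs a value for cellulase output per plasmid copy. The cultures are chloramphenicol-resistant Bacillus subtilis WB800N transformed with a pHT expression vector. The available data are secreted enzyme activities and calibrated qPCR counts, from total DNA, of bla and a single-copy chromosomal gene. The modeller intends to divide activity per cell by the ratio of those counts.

Count the templates first. WB800 and WB800N chromosomes harbour a pBR322-derived plasmid comprising bla, ColE1, part of tetA, and cat, disrupted by neo in WB800N. Incoming vector can recombine there and confer resistance. Ignoring chromosome position effects, it follows that:

ratio ≈ 1 resident bla + newly integrated bla copies + free plasmid copies.

Untransformed cells therefore score about one, and even two could mean no plasmid. Before dividing, rebuild in a clean host such as KO7, or verify free plasmid in uncut and digested minipreps against host and vector controls, then subtract the host's ratio. Integrated copies may still contribute.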